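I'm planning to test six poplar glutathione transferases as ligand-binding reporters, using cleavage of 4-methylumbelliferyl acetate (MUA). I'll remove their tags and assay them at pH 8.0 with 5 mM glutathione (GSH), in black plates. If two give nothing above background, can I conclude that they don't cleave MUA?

Best answer: You would be generalising from one condition applied to unlike proteins, and anything whose working range lies elsewhere will look incompetent. Bacterial geneticists face this when indole seems not to shield a mutant from an antibiotic, although a different dose would. Your single GSH level might similarly produce false negatives.

So you could only report no detectable cleavage at 5 mM GSH. Fungal class A transferases can cleave MUA slowly without GSH, which speeds some and hides others completely. Plant enzymes may differ, so check. Run all six with and without GSH, at 2 µM enzyme and 200 µM MUA for an hour, scoring each condition against its own enzyme-free blank. Wherever GSH-free activity appears, and a mock purification lacks it, use its inhibition to follow ligand binding.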